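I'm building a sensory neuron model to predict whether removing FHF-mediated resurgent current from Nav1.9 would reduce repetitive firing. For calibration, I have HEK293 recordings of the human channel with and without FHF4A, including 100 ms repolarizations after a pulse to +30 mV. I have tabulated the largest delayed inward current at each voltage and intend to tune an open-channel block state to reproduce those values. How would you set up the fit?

Fit the blocked state to the FHF4A-dependent hump near 2 ms, and rebuild your table first. Take leak-subtracted peaks after control tails subside but before the slow rise, normalize to peak transient current, and measure simulations identically. Don't subtract late current, which would shrink your target.

Your present maxima may capture the sustained current that develops over tens of milliseconds even without FHF4A. That is probably window current, so fit it separately through ordinary gating. Otherwise, deleting the blocked state would wrongly credit resurgence with that current's effects on firing.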